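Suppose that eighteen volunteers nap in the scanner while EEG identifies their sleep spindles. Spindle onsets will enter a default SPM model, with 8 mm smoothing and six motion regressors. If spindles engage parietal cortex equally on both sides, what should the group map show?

The map need not be symmetrical, because measurements must clear a fixed bar before being tested. Such bars exclude weak examples of the very thing sought. Wells scored by eye for organoids can likewise be called empty while holding small, productive clones.

Here the bar is 80% of global mean intensity, in every volume of every sleeper. One person's dark patch can therefore make a bilateral response look one-sided.

EEG equipment, probably the cables, can produce such patches, so SPM may discard real cortex without testing it. Which side suffers, if either, depends on the setup. Check individual and group masks against the anatomy and mean images. Where signal survives, multiply each sleeper's smoothed, normalised volumes by the grand mean image divided by their own mean, avoiding near-zero denominators. Refit, and confirm bilateral coverage before interpreting any asymmetry.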